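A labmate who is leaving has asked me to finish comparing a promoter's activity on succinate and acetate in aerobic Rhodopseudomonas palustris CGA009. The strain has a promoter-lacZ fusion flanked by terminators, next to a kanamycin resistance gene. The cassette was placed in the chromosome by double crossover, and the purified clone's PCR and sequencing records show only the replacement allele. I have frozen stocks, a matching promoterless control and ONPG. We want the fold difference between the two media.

Does the marker need any thought here? Kanamycin causes trouble in CGA009 when it has to maintain an introduced, replicating plasmid. It can hold pBBR1-mRFP well yet leave less than one copy per chromosome with lacZ cargo or an RSF1010 origin. For such a plasmid I would default to gentamicin, check how quickly and permanently wild type is stopped, and measure copy number in the exact construct.

This cassette, however, is in the chromosome, and the clone is verified. Daughter cells inherit it with the rest of their DNA, and the double crossover leaves no integrated vector to loop out. Kanamycin finished its job when the clone was isolated. I will keep the strain and run the ordinary assay.

1. I will streak the reporter and the promoterless control, then pick three colonies of each as biological replicates.
2. I will adapt each to succinate or acetate medium and dilute into fresh medium at matching densities, keeping temperature and shaking the same.
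3. I will harvest at mid-exponential phase and record the optical density at 600 nm.
4. I will permeabilize a measured volume in Z buffer, add ONPG and time the reaction at a constant temperature. Once it turns pale yellow, I will stop it with sodium carbonate.
5. I will spin out the debris and read absorbance at 420 nm against a reagent blank.
6. I will calculate Miller units as 1000 × A420 / (minutes × culture volume in mL × OD600).
7. I will subtract the promoterless value for each medium, then divide the acetate activity by the succinate activity for each replicate.

I can report that fold difference with its spread across replicates. The stocks go onto plates this afternoon.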